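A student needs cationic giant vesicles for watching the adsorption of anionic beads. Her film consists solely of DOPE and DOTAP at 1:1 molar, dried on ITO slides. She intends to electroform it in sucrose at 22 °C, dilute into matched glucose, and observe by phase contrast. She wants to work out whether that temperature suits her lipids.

Each giant vesicle begins as a bilayer lifting away from a hydrated stack. Lifting requires layers that are both fluid and separable. These unsaturated chains are fluid at 22 °C, which meets the first requirement. The second can fail when about 5 mol% aromatic dye promotes connections between DOPE/DOTAP bilayers, and such films need swelling near 3 °C. Her film contains no dye, however, and the equimolar pair stays lamellar from 4 to 60 °C. Both requirements therefore hold. She should swell at 22 °C as intended and inspect what settles.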